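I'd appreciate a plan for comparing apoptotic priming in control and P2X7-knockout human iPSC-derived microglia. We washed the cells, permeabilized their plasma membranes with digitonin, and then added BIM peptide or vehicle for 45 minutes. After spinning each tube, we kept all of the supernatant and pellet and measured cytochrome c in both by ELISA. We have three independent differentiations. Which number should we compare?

Divide the cytochrome c in each supernatant by the total in that supernatant and its pellet. Subtract the matching vehicle value, then compare genotypes with a confidence interval across differentiations.

Soluble cytochrome c can mislead when intact microglia spend hours shedding it in vesicles into medium that is later discarded, particularly if their P2X7 activity differs. Your cells were permeabilized before the stimulus, so released protein passed straight into buffer that you kept and measured. The usual released fraction therefore answers your question as it stands.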